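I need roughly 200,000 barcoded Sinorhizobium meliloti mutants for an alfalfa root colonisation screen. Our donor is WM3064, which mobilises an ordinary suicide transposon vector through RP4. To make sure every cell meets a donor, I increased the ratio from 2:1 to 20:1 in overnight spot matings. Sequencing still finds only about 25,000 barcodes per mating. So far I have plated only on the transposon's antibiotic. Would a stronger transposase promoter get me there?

Check survival before changing that promoter, because extra transposase cannot help dead cells. Ordinary suicide vectors carry no entry-exclusion gene, and surplus donors can kill recipients by mating with them over and over. That could be cancelling your gain in delivery.

Build a version that expresses RP4 trbK from within the transposon, using a promoter and ribosome-binding site active in Sinorhizobium. TrbK limits repeat mating, but only if its gene reaches the recipient intact, so remove or methylate restriction targets and avoid CRISPR targets. Because a permanent copy might affect root fitness, also build a backbone version. Its protection should be temporary and has not been established.

Mate these and your original at 1:1, 10:1 and 20:1, three times each, with identical recipient numbers and timing. Plate without diaminopimelate to eliminate WM3064, both with and without antibiotic. Survival is the total recipient count divided by that of a donor-free spot. This check matters because neither your species nor ratios above 10:1 can be assumed to benefit.

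Select for the most mutants per mating, cutting donors or time if killing persists. Then tune the transposase and recount barcodes.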